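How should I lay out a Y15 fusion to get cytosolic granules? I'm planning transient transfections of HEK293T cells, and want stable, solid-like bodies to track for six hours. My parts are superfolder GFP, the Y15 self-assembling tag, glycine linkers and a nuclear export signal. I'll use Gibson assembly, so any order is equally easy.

Best answer: People often worry that these granules barely exchange their contents, but you want solid bodies, so that suits you. Be more careful about treating the parts as freely interchangeable. Orders that are equally easy to clone needn't be equally active, because a short assembly sequence can depend on its location.

Your export signal is needed, as these granules are otherwise mostly nuclear. If you give it the front and leave Y15 last, though, you risk having little to track. Y15 assembles this GFP weakly from the extreme C-terminus, an effect that remains unexplained.

Use start, all fifteen residues of Y15, linker, GFP, linker, export signal, stop. Should you need Y15 downstream, follow it directly with an HA epitope. That is the only tail with any evidence behind it, so the export signal may not substitute. Avoid switching to a strictly monomeric fluorophore, since puncta appear to need some oligomerization of the cargo. Finally, check the finished N-terminal fusion against untagged GFP, looking for cytosolic puncta and roughly halved fluorescence anisotropy.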